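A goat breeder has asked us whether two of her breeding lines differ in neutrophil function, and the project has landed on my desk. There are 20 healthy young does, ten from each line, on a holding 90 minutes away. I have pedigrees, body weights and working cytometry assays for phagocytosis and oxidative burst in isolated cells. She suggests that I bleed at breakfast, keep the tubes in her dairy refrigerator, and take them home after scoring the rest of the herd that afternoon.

Her timetable assumes that cold keeps neutrophils intact all day. In cattle it does not, whether the tubes contain EDTA or acid citrate dextrose. Roughly a fifth of the cells are no longer viable by six hours, and apoptosis is widespread by twelve. Cattle blood should reach isolation within three hours. Even that limit has thin support, and I cannot assume that goats share it, so I will use it as a starting point to test.

Allowing 90 minutes on the road, 15 for packing and handover, and 25 spare leaves me 50 minutes to bleed. I will take ten does per visit, five from each line, at the same time after feeding, and leave straight away. Herd scoring can have its own day.

Beforehand, I will bring equipment to the holding and isolate paired tubes immediately and after three chilled hours. I will compare both functions and calculate viability as neutrophils negative for annexin V and propidium iodide divided by all neutrophils. If individual preparations deteriorate, I will shorten the wait or isolate on site.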